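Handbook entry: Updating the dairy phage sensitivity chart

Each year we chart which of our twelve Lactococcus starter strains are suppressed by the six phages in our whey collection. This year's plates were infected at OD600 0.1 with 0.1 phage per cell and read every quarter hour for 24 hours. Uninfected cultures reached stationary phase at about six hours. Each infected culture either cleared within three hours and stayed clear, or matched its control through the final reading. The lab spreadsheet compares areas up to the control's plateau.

The telling detail is that no infected culture first departs from its control after the plateau. Ending integration at stationary phase understates host range when a phage lyses later than that, and such panels need a fixed 0–24 hour window. Here the full records show only early clearing or no effect, so the spreadsheet's usual window is sound.

1. Pair each infected well with uninfected wells of the same strain. Starters grow differently, and another strain's control could create apparent suppression.

2. Mark the time at which each control reaches stationary phase. Use that endpoint for both members of the pair so that their areas are comparable.

3. Calculate each area from infection to that endpoint. Average each two consecutive blank-corrected readings, multiply by 0.25 hours, and add the results. This captures both how early and how deeply the culture cleared.

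4. Divide the infected area by the control area, and mark the strain as sensitive if the ratio is below 0.8. Compare replicate controls with one another as well, because this working threshold is useful only if ordinary scatter does not reach it.

5. Note when the cumulative ratio first passes below 0.8. This distinguishes phages that attack the same starters at different speeds.

6. Confirm positive pairs by plating serial dilutions, preferably of purified phage. Crude lysates can carry other antibacterial substances, whereas individual plaques show that a phage is multiplying.

7. Enter the calls on the chart and total the sensitive strains for each phage. Label negatives as "not suppressed in broth", since liquid tests can miss some phages, including those that form turbid plaques.

8. File the complete traces with the chart, because they show why the usual endpoint was adequate for this set. These plates need neither rescoring nor a longer run.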